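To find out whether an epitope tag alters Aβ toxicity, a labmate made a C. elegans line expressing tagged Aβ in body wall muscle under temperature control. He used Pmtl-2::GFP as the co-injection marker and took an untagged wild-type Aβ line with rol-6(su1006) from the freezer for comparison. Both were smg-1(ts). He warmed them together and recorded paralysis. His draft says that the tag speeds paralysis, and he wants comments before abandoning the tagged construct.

With the same inducible muscle Aβ construct, Roller strains paralyze later than strains marked with intestinal GFP. Their existing movement defect does not bring paralysis forward. His tagged line would therefore be expected to stop first even if the tag were neutral, and repeating the same pairing would only reproduce the ambiguity.

He needs an untagged wild-type Aβ reference with Pmtl-2::GFP and the same smg-1 background. He should move synchronized third-stage larvae of both GFP lines from 16°C to 25°C and pilot scoring every two hours from hour 12. Each of at least three assays should include three populations per genotype, with over 100 animals altogether for each genotype. From plots of the fraction not paralyzed, he can read the halfway time, T50, and take T50(tagged) − T50(untagged) within each assay.

He should also blot for Aβ at about 24 hours, totaling monomers and oligomers relative to loading, since unequal expression could shift the curves. Evidence for the marker effect comes from a handful of strains, so he cannot assume its size. The tagged construct should stay until the matched comparison is done.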